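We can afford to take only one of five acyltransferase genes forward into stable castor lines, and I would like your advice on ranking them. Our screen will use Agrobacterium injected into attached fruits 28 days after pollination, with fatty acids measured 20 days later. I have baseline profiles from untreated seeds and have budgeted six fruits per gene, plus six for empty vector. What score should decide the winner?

The natural plan is to inject early and rank by the largest change in oil, but at 28 days nearly every treated seed will abort before you can measure it. No score can repair that, so revise the screen first.

Inject at around day 40. Oil synthesis is then at its maximum, and a useful share of seeds survives. Use a thin suspension, at optical density 0.2, giving approximately 300 µL per seed with an extra hole for pressure relief. Those precautions still leave losses of 50–60%.

Your budget should be usable fruits ÷ (survival × expressing fraction). With survival at 0.4 and a provisional expressing fraction of 0.6, six usable fruits take 25 injections. Across six groups, that is 150 fruits instead of 36.

Harvest at day 60 and score each gene by the mean difference in your target fatty acid between confirmed expressers and controls injected at the same age, with a confidence interval. Previously stored oil will shrink these differences. Report abortion beside each score, because a gene with unusually few survivors may rank misleadingly.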